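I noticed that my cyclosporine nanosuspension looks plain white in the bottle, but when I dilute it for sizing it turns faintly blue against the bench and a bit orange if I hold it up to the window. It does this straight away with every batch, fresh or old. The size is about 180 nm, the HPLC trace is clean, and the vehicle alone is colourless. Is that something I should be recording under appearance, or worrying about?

There is nothing to worry about, as this is normal light scattering, often called the Tyndall effect. Particles of about 180 nm scatter blue light more strongly than red. Against the bench you see the scattered blue, while against the window you see the transmitted light, which is left slightly orange. In the bottle, light is scattered so many times that all the colours mix back to white.

Record appearance on the undiluted product, for example as "white, opaque, homogeneous suspension, free of visible aggregates". If you like, add "bluish opalescence on dilution" to the sizing notes so that the next person isn't surprised, but it needs no specification.

It also makes a handy informal check. At the same dilution and lighting, a sample that looks greyer or milkier than usual may have grown or aggregated, so look closely at its size distribution.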